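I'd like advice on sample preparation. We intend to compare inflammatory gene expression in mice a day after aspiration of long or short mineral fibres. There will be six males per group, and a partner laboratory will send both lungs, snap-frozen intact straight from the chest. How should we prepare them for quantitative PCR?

With any comparison of damaged organs, I first ask whether collection favours the easily released cells. If so, the group that holds its cells most tightly reads too low. Lavage can underrate long mineral fibres, possibly because congested areas give up few granulocytes.

That requires a step that takes some cells and leaves others behind. Your lungs arrive entire and unwashed, so free and trapped cells both enter the preparation.

Use the standard whole-tissue method. Grind each pair under liquid nitrogen with your usual fibre containment, mix the powder, and lyse a portion in guanidinium reagent. Purify the RNA, check its integrity, and normalise expression to stable reference genes.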